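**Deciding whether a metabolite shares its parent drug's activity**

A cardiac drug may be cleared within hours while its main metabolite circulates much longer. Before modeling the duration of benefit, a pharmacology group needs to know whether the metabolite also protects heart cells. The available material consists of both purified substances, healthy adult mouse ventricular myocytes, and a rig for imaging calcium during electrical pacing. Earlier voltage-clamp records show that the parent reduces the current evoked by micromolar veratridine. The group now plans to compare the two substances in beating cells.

The comparison requires a disturbance that can still be reversed. Carrying over the voltage-clamp concentration may exceed the necessary dose by two orders of magnitude or more. Cells then hypercontract, and an active metabolite appears inert. During pacing, about 20 nmol/L veratridine can elicit unpaced transients within minutes. This sensitivity is attributed to amplification: a small persistent current adds sodium at each beat, which shifts sodium/calcium exchange toward calcium retention.

Cells are first loaded with 1 µmol/L Fluo-4 AM for 30 to 60 minutes. They are driven at 1 Hz, about 10% above threshold, and imaged in dim light at no less than 20 Hz. Any with unstable transients or spontaneous activity are excluded.

The decisive step is a titration beginning near 20 nmol/L. The concentration is lowered if hypercontracture threatens and raised in small increments if beating remains regular, until extra events persist in cells that outlast the protocol. Because the starting value is provisional, each laboratory must verify it under its own conditions.

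Every cell then passes through baseline, veratridine, veratridine plus parent or metabolite, and veratridine alone. Treatments last more than two minutes. The final 50 seconds of each are recorded continuously with stimulus times, and peaks without a corresponding stimulus are counted. For each substance, counts from the same cells give the following quantity:

Fractional suppression = 1 − (mean count with veratridine plus substance)/(mean count with veratridine alone).

Three controls support the result. Events should reappear after the substance is withdrawn, a sodium channel blocker such as 50 µmol/L lidocaine should reduce them, and each substance should be examined alone for effects on ordinary transients.

Reversible suppression at relevant concentrations, even if partial, is grounds for considering the metabolite in the model. Attributing it to selective late current block requires separate assays of late current, peak current, and the exchanger.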